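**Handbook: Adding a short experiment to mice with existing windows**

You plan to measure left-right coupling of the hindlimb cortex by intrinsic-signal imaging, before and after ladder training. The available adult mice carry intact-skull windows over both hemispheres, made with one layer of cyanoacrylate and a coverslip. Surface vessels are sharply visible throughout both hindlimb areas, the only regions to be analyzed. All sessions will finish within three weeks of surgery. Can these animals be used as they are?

1. **Match the visible area to the analysis.** One layer of cyanoacrylate coverslipped wet leaves permanent blind patches, mostly near the edges. They matter when they cover an analyzed region or its mirror partner. Here both hindlimb areas are fully visible, so nothing needed is lost.

2. **Confirm the dates.** Such a window is adequate for about four weeks, which covers this schedule.

3. **Leave the windows in place.** UV-cured Norland Optical Adhesive 61, with bubbles removed before curing, is the default for new windows in labs that get patches. Its benefit varies between labs and should be checked against the usual method. It offers no reason to replace an adequate window.

4. **Save the routine vessel image at each session.** It lets you align recordings so that you sample the same cortex before and after training.

5. **Analyze as usual.** With both regions in view, their time courses can be correlated without special treatment. Use these mice and begin the baseline recordings.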